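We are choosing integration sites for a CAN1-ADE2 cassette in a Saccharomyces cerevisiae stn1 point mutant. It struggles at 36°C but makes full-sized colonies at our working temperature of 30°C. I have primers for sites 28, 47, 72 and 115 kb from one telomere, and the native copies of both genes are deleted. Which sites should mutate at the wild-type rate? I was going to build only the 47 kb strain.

Build all four in both backgrounds, and expect only the 115 kb site to match wild type. Full-sized colonies can conceal a subset of poorly capped cells whose single-stranded DNA runs past 70 kb and mutates very readily.

Plan for increases of around sevenfold at your outermost site, fourfold at 47 kb and twofold at 72 kb, fading out near 90 kb. This guide comes from a single cdc13 allele on one arm, so stn1 needs its own calibration.

First look for Ddc1 foci at 30°C. From stocks kept at 23°C, grow a dozen or more cultures per strain at 30°C, with extras for the two innermost sites. Select at 23°C on low-adenine canavanine plates. Where the cassette lies beyond the last essential gene, count white colonies as mutations and red ones as arm losses.

Convert frequency f and final population N into a rate using μ = f/ln(Nμ), then compare medians and their 95% confidence intervals. An excess caused by single-strand exposure should vanish when you delete REV3.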